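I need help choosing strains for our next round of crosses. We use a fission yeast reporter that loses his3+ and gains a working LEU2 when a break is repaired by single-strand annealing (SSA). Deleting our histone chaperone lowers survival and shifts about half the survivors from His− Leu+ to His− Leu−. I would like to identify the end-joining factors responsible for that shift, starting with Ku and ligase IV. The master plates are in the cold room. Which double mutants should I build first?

Most people would cross in a ligase IV deletion and look for the double negatives to vanish. That assumes they arose by end joining, which your replicas cannot establish. Colonies carrying a normal SSA product can fail to grow without leucine, so you could spend months dissecting a switch that never occurred. Genotype them before crossing anything.

1. Relabel the His− Leu− colonies as unassigned, and recover at least 10–20 per strain from the nonselective masters.

2. Amplify and sequence their reporter junctions, including the parent and a Leu+ clone as controls. Score SSA when LEU2 is intact and the intervening DNA is missing. Score end joining only when you see such a junction. A failed amplification stays unresolved.

3. For each strain, find f, the fraction tested that carry the SSA product, with its binomial interval. Recalculate SSA as (His− Leu+ + f × His− Leu−) / all colonies, corrected for uninduced background. Sequence more if a minor pathway would justify a cross.

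4. Follow cutting by qPCR across the break site relative to an uncut locus, since a chromatin mutant may be cut more slowly.

5. Follow the rebuilt junction by qPCR at the same times, scaled to each strain's 24-hour value. Compare it with the cutting curve, because scaling leaves any delay from slow cutting in place.

6. Tabulate survival, timing and junction type separately. Also restreak confirmed SSA clones without leucine and incubate them longer. Eventual growth suggests a lag or reversible silencing.

Let the sequences choose your crosses. If you find end-joining junctions, Ku and ligase IV are sensible choices. If you find normal SSA junctions, late product and lower survival, investigate delayed or inefficient SSA instead. This misscoring has been documented only narrowly and its cause is unknown, so either outcome is possible in your strain.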